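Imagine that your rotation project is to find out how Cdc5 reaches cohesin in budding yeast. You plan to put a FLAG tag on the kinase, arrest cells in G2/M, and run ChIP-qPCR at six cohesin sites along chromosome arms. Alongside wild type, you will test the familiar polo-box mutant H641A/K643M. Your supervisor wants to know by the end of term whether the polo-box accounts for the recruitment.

With that design, you should expect the mutant to keep half to roughly seventy percent of the signal, and you will be tempted to announce a second pathway. Yet recruitment here depends almost entirely on the polo-box binding phosphorylatable residues in Scc1. Changing the two phosphate-gripping residues, the pincer, only partly disables it.

So your biggest decision is the allele. Both W517F/V518A/L530A and W517F/H641A/K643M take away nearly all the cohesin-site signal. Why the difference? The leading explanation is that the rest of the cleft, including Trp517, holds on when the pincer is gone. The less favoured one is that the triple mutations unfold or destabilize the protein.

Now, W517F/V518A/L530A won't keep cells growing, so here is one way to handle it. Express the tagged mutant from its native promoter, and place endogenous CDC5 under galactose control. Arrest in G1 with 2 µM α-factor for three hours. Move to YPD with α-factor for thirty minutes, so that glucose represses the wild-type gene. Then release into YPD with 80 µg/ml benomyl for two to three hours.

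Measure your six sites against tagged wild type and an untagged strain. Stay with those arm sites, because this mutant still gives signal at subtelomeres. Run a Western to see that soluble protein levels match, and remember that a blot reports quantity and cannot tell you about shape.

Next, leave the kinase alone and change its partner. You replace serines and threonines with alanines in groups, and you look beyond Cdk consensus sites. Mutate Scc1's Cdk sites and Cdc5 stays put. Make S183A/S194A/S195A/S219A/S220A and it is displaced. Do ChIP on that Scc1 too, to be sure that it is still on chromosomes.

For your rotation, then, start building the triple mutant and the five-alanine Scc1 strain, and base your answer on that pair.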